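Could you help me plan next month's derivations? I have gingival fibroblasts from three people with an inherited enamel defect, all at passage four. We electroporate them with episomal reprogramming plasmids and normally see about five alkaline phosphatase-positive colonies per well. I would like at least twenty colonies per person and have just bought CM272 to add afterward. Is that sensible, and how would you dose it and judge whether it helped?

Yes, go ahead and add it. What decides this is how the factors reach the cells. CM272 can wipe out colony formation after Sendai transduction, probably because the interferon genes it induces interfere with a vector that must keep replicating its RNA. You are delivering DNA plasmids, which have no such requirement, and the drug helps episomal reprogramming. An ordinary enhancer experiment will do.

1. **Find a tolerated dose.** Expose spare fibroblasts to 200 nM for 48 hours, alongside vehicle and a couple of nearby concentrations. Blot for H3K9me2, normalize to total H3 and count the cells. Choose a dose that lowers the mark without slowing division. Be careful about going higher, since growth can drop by about half at a little over 300 nM.

2. **Electroporate as you normally do.** Split each person's transfected cells between drug and vehicle wells, so that differences in delivery do not masquerade as a drug effect. Record how many cells go into each well.

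3. **Plate four wells per arm for each person.** At your usual yield, the controls alone should give around twenty colonies, and the treated wells should put you comfortably past your target.

4. **Treat after transfection.** Once the cells have attached, apply your chosen dose for 48 hours, with matched solvent in the controls. Then resume your regular feeding schedule.

5. **Keep your normal calendar.** The drug increases the number of colonies without making them emerge earlier, so there is no reason to raise the dose if the plates look quiet at first.

6. **Score at about day 30.** Efficiency is the colony count divided by the number of cells seeded. Compare the two arms separately for each person. A gain of roughly threefold is a reasonable hope, although your donors may vary.

You can then expand and characterize your chosen clones by your routine procedure.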